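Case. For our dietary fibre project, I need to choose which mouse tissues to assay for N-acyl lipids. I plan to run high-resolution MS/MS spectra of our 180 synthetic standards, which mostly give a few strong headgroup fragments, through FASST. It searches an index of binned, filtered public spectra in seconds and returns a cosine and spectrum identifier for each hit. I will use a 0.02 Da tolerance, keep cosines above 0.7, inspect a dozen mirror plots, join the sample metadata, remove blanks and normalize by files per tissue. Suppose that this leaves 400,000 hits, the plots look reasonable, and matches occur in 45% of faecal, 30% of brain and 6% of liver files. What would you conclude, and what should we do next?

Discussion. The ranking is biologically plausible, since gut bacteria and brain are both known to make N-acyl lipids. The question is whether false matches could produce it too.

Blank removal addresses obvious contamination, and normalization addresses unequal numbers of files. Neither deals with the many chances each file has to match. With perhaps 5,000 spectra per file, one false match per 10,000 spectra makes about 40% of files positive. A roughly tenfold difference in that small error rate spans 6% to 45%, and chemically crowded faeces could well sit at the top.

A cosine of 0.7 might seem to exclude such errors, but these standards carry little information. One dominant shared headgroup ion can supply most of the score. Precursor matching helps, although 0.02 Da at mass 400 is 50 ppm and admits other formulas. The best remaining evidence against a wrong compound is its extra fragments, and the search scores spectra that have already been filtered.

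Suppose a spectrum has two matching peaks of height 100 and sixty unrelated peaks of height 30. Its full cosine is about 0.52, but if filtering leaves only six of the unrelated peaks, it scores about 0.89. The actual inflation depends on the filter, so this remains a risk of unknown size. Mirror plots drawn from the processed peaks would conceal it. Even twelve randomly chosen, convincing raw plots would be compatible with a fifth of the hits being wrong.

The percentages therefore describe candidate matches, and do not yet justify choosing faeces and brain or dropping liver. Raising the cutoff would not settle the matter, since the discarded peaks would still be missing.

The next step is to use the returned identifiers to retrieve the original, unfiltered spectra and recompute the cosines against the standards, with unmatched peaks counting against the score. At one retrieval per second, all 400,000 take under five days, which is cheap beside a mouse study. Tissues should be chosen from the frequencies that survive rescoring. Faeces will probably remain a good choice, while brain versus liver is still open.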